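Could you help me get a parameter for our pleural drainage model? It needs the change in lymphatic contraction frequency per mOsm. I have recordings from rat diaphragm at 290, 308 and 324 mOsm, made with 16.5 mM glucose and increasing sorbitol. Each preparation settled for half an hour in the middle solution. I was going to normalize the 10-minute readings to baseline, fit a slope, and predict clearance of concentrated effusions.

Collect new recordings before fitting, because that slope would include sorbitol's own action. Even at constant osmolarity, expect 16.5 mM to remove about a fifth of the frequency and 33 mM about half. Your model would probably overstate osmotic sensitivity, and normalization cannot separate two things that changed together.

1. Confirm that your glucose levels, including the equilibration level, sustain the frequency seen at about 5 mM. Excess glucose can be inhibitory.
2. Keep your base, replace sorbitol with 1, 16.5 or 33 mM mannitol, and measure each osmolarity.
3. Compare the middle solution with glucose-only saline at 308 mOsm. They should agree for roughly 20 minutes.
4. Move your settling period into non-suppressive glucose-only saline. Half an hour in mannitol would exhaust the usable time.
5. Take a 5-minute mannitol baseline, then follow one challenge for 15 minutes alongside time-matched controls.

Fit early and late responses separately from minute-by-minute counts. At 290 mOsm, frequency peaks near 5 minutes and later falls below baseline, so your 10-minute reading could miss both. Treat clearance predictions over hours as extrapolation.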